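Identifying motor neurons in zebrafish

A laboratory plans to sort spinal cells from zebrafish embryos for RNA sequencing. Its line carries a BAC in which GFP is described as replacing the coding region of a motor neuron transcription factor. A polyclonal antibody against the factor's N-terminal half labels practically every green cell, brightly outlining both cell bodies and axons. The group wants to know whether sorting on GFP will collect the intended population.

The usual test is to count double-positive cells, but that assumes the antibody cannot bind the reporter. A supposed replacement may leave native codons in frame with GFP. If the antibody recognizes that fragment, every green cell stains, including any expressing the transgene in the wrong place. Axonal staining for a nuclear factor points toward this explanation.

First examine nontransgenic siblings in single confocal planes, also at higher gain, to see whether their staining is confined to nuclei. Next, sequence the genomic junction between the 5′ untranslated region and GFP, translate it, and compare retained residues with the immunogen. Express any fusion in cultured cells alongside plain GFP, and stain both.

If the antibody detects the fusion, set the overlap aside. Stain an independent motor neuron marker with the factor in nontransgenic embryos, and with GFP in stage-matched transgenics. Compare the fraction of factor-positive or green cells carrying the marker, and the fraction of marker-positive cells labeled, across stages when native expression changes. Matching fractions support using the line for sorting, although they do not establish agreement cell by cell.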